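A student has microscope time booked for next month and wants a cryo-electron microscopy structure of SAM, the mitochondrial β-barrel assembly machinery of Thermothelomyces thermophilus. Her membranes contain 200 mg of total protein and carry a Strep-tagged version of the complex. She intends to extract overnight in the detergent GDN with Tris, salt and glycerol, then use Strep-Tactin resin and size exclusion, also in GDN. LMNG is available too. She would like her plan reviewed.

Her extraction buffer is an ordinary one, and in such buffers detergent-purified T. thermophilus SAM forms artificial dimers.

**Question 1. Which change matters most, and why?**

She should add 200 mM arginine at extraction and maintain it through affinity elution. This moves the preparation toward single complexes, whether she extracts in GDN or LMNG. Without it, she risks spending her microscope time on a pair created by purification. Merely swapping to LMNG would leave that risk in place. Arginine might loosen contacts between complexes directly, but altered ionic strength or pH could also account for its effect.

**Question 2. How should she carry out the purification?**

She should work at 4 °C and check the pH of each buffer after the arginine goes in.

First, she solubilizes the membranes in about 20 mL, giving roughly 10 mg/mL protein. The buffer contains 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, 200 mM arginine and protease inhibitors. Her overnight schedule suits 2% GDN for 17.5 hours. The alternative is 2% LMNG for 1.5 hours.

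Next, she clarifies the extract and binds it to Strep-Tactin. She washes with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 200 mM arginine and 0.02% GDN, then elutes in the same solution supplemented with 2.5 mM desthiobiotin.

Last, she runs size exclusion in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN, where arginine may be left out, and concentrates to about 5–6 mg/mL.

**Question 3. How does she decide that the sample is ready?**

She should expect enrichment and measure the dimer that is left. On the concentrated sample, she uses SDS-PAGE to confirm every subunit and blue-native PAGE to separate intact single complexes from pairs. If pairs have returned after size exclusion, the first thing to try is keeping arginine in that step too. If intact single complexes are the main species, she freezes her grids.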